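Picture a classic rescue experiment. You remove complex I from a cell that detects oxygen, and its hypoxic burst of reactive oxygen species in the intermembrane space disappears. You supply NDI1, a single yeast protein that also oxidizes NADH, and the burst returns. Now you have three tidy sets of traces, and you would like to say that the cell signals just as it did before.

Before you say it, ask which way the new enzyme points. Smoke in a hallway doesn't tell you which room is burning. NDI1 points inward, so you need to look in the matrix.

In a normal glomus cell, matrix oxidants decrease when oxygen runs short. Add NDI1 and they increase, even if you leave complex I in place. We think electrons back up in the ubiquinone pool, NDI1 stalls and leaks, and peroxide drifts outward to give you that reassuring burst.

So send roGFP to the matrix, and get rid of any GFP reporter. Use normal and knockout cells, both with and without NDI1. Subtract background, then divide fluorescence excited at 400 nanometers by that excited at 484. Take the ratio during hypoxia, subtract the resting ratio, and watch that it recovers afterward. Is the difference positive only with NDI1? Then you have restored the response while changing the geography of its signal.

The evidence here is slim, and glomus mitochondria are unusual, so check that sign in whatever cell you study.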